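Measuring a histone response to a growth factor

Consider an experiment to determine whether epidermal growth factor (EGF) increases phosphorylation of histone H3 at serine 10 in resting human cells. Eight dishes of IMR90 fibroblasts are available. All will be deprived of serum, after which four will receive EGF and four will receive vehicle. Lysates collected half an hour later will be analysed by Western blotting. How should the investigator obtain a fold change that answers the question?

A phospho-specific band represents only those phosphorylated molecules that the antibody can bind, and binding depends on neighbouring residues. In starved IMR90 cells, the detectable gain in serine-10 phosphorylation after 30 minutes of EGF is on tails dimethylated at lysine 9, a combination called H3K9me2S10ph. This methylation blocks at least one conventional H3S10ph antibody, Active Motif 39253, whose band stays level while the dual mark increases. Positive controls and phosphatase treatment give no warning, because neither shows that all phosphorylated forms are recognized.

The experiment therefore requires a conventional antibody and a dual-mark antibody, such as Millipore 05-1354. The second cannot replace the first, since it does not detect S10ph alone. Outcomes are not uniform across laboratories, and some do observe growth factor–induced H3S10ph in fibroblasts, so investigators should make the comparison in their own cells.

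Begin by establishing specificity. Apply 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides to nitrocellulose, and probe a set with each antibody. The dual-mark reagent should recognize only the last peptide. The conventional reagent should recognize S10ph, and its reaction with the last peptide shows whether methylation obstructs it.

Next, starve the cultures for about 24 hours and treat them with 750 pM EGF or vehicle for 30 minutes. Verify that the groups have matching cell cycle profiles, because mitotic cells can supply most of the signal. Blot each lysate with both antibodies.

For each mark, divide the band intensity by the loading control, then divide that ratio by the mean ratio of the vehicle samples. Keep the calculations separate, as different antibodies share no intensity scale.

An increase found only with the dual-mark antibody means that the conventional probe has missed the response. Present both fold changes, each named for the form it measures.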